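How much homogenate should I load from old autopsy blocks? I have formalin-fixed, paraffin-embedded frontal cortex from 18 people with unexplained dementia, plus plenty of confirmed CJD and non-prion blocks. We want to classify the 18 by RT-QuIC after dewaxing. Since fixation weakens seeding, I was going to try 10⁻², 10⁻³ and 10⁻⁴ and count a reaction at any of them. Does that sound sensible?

Dewaxed brain amplifies at 10⁻² and 10⁻³, but in some laboratories negatives react there too, so your rule invites false positives.

Exclude microtome carry-over first by using one new blade to trim each block's surface and another to sample it. Recut reactive negatives and suspect samples that way, because carry-over can survive repeat testing while random reactions may fade.

Then titrate known positives, including weak ones, against dozens of identically processed negatives. Make every call at the single dilution that separates them best, trying 10⁻⁴ tissue (10% homogenate diluted 1:1,000) first.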